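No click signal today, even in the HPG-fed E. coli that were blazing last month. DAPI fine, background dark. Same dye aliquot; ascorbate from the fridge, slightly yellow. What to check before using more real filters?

It's very likely the ascorbate. Yellowing means it has oxidised, and without reduced copper there is no click.

1. Make fresh 100 mM sodium ascorbate from white powder (about 20 mg/mL), and use it at 5 mM final.
2. Click the E. coli with old and fresh ascorbate side by side. Premix copper, THPTA and dye, add ascorbate last, and keep the tube closed for 30 minutes.
3. If both stay dark, remake the copper and THPTA, and use plain PBS without EDTA.
4. If that fails, try a new dye aliquot and newly labelled cells, and check the filter cube with a drop of dye.

Once the control is bright, today's filters can usually be washed and clicked again, since their HPG is unreacted. Make ascorbate fresh on the day from now on.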